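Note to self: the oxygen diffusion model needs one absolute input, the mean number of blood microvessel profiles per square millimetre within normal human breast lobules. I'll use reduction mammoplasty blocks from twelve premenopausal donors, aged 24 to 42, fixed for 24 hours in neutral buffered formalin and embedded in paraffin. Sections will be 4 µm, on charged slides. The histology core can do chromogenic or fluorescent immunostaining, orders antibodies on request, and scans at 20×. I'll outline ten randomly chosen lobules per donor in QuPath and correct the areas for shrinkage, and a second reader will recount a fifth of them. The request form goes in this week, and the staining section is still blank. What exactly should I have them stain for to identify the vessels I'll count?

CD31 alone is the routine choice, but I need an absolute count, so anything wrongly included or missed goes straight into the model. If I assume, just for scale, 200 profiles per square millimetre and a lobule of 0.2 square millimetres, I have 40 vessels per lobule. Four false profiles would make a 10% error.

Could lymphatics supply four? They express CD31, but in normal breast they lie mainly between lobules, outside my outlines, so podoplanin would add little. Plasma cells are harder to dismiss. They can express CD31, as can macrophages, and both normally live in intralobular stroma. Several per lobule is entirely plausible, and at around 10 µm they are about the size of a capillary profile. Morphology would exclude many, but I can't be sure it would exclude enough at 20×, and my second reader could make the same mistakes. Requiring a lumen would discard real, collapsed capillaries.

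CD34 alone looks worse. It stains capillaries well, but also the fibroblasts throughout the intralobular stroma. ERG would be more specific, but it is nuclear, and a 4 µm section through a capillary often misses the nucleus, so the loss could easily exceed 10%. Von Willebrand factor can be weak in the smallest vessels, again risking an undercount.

So far I have only charged CD31 with adding profiles. Could it also lose four of my forty? An unstained, collapsed capillary would look like stroma to both readers, and bright larger vessels would persuade us that the stain had worked. I can see that such a loss would go unnoticed, but no argument tells me whether it occurs. For that I have only limited experimental evidence from this tissue, where half or more of normal lobular capillaries can lack detectable CD31 while staining for CD36. Findings differ between laboratories, but a loss on that scale would dwarf my plasma cell error, and any rule requiring CD31 would inherit it.

I'll request immunofluorescence for CD36 and CD31 in separate channels on the same section, with DAPI, plus vimentin to help separate vessel walls from plasma cells. I'll count each vessel positive for CD36, CD31 or both once, with or without a lumen. Adipocytes and pericytes also carry CD36, so I'll exclude the former by morphology and merge the latter with their vessel.

Because the size of the gain is uncertain, I'll first stain a few pilot sections with laminin added, confirm that profiles showing only CD36 have a vascular sheath, and record what fraction of all vessels they make up.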